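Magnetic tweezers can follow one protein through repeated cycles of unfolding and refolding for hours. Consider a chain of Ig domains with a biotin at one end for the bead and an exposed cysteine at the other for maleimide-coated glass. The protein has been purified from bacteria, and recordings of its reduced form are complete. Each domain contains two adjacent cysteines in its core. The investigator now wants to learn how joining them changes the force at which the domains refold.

The preparation must close a hidden cysteine pair while leaving an exposed cysteine free. Hydrogen peroxide alone tends to do the reverse. It reacts with surface thiols, yet core pairs may stay largely reduced for days, probably because it cannot easily reach them. Copper catalysis overcomes this slow oxidation, and a brief reduction afterward recovers the surface thiol.

Begin by removing reducing agents and chelators, particularly EDTA, which sequesters copper. Bring the sample to 1 mM CuCl₂ and 0.3% hydrogen peroxide and incubate overnight. Domains differ in how easily they react, so compare portions held at 4 °C and at room temperature, and adopt the warmer condition if the cold one falls short.

Next, chill the sample on ice and treat it with 20 mM TCEP for 30–60 minutes. Burial now protects the desired bonds, while disulfides involving the attachment cysteine are cleaved. This step is unsuitable when the desired bond is itself accessible. Remove the reagents by size exclusion into 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA before coupling to the glass.

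Verify the product before measuring refolding. Each bond lowers the contour length released on unfolding by approximately 0.4 nm times the number of residues it encloses. Convert this to extension at the applied force with a polymer model, since steps are smaller at low forces. The oxidized fraction is the number of shortened unfolding steps divided by the total, gathered over many tethers. Use untreated protein to choose a force and duration that open every reduced domain, because missing these potentially stronger domains inflates the estimate.

The conditions derive from a small set of titin constructs and are a starting point elsewhere. Copper and peroxide can also modify side chains, so confirm the intact mass, look for aggregation, and check that both ends still attach.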